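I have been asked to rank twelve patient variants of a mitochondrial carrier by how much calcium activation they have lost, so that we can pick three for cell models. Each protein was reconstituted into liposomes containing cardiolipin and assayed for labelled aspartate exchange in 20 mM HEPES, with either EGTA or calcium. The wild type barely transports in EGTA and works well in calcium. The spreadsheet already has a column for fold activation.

Before ranking anything, I need to know whether there is any activation to lose. Cardiolipin is anionic, and this buffer offers few counter-charges once EGTA takes the calcium. That alone can stop uptake, apparently by destabilising the vesicles. My ratios could be measuring membrane rescue.

So I will repeat the wild type first, with about 1.5 mM free Mg²⁺ on both sides of the comparison. I will treat buffers with Chelex before adding magnesium, reconstitute with 5 mM EGTA and about 3 mM MgCl₂, and keep magnesium in the columns and washes. The calcium samples get 6 mM CaCl₂, leaving about 1 mM free. Calcium displaces magnesium from EGTA, so those need only about 1.5 mM total MgCl₂. Then I will reset the pH to 7.4.

Alongside, I will run the transport domain without its sensor, and a folded mutant with alanines replacing the calcium-binding residues. All initial rates get divided by moles of incorporated protein.

If only the wild type responds, I can remeasure and rank the variants. If its response vanishes, I should propose ranking them by transport rate instead.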